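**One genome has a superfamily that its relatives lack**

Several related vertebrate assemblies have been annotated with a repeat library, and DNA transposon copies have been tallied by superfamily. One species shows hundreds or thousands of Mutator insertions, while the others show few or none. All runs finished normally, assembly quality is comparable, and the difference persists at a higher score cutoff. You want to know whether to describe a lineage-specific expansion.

**Possible cause:** A library consensus is misclassified. Every hit inherits its label, including the strongest, so raising the cutoff cannot help.

**What to do:**

1. Split the total by family and extract each consensus.
2. Compare all six reading frames with trusted Mutator-like, hAT, P and other transposases, keeping the suspect entries out of the references.
3. Profile-align candidates to a curated DDE domain alignment. Require the catalytic triad and its neighbouring conserved blocks to match. Inverted repeats or a zinc finger are insufficient.
4. Search every assembly by tBLASTn with one transposase from each known clade, and test those hits too.
5. Recount using validated families and any linked to them by shared ends and target site duplications.

**Reading the outcome:** If families pass, the patchy distribution may be real, and horizontal transfer is one explanation. If all fail, enter "none confirmed" and footnote the unfiltered number. Degraded elements can also fail, so avoid writing "absent". If you cannot do the checks, label the count unverified.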